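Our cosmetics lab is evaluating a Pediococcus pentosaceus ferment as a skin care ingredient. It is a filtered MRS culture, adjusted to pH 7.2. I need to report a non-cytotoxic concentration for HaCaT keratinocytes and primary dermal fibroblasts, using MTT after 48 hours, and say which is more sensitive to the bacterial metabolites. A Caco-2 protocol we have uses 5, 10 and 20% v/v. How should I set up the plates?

Begin by finding how much sterile MRS each cell type can bear. Tolerance can differ tenfold, and in a sensitive line such as BEAS-2B about 3% can halve the MTT signal within a day. Longer exposure tends to be harsher. All three Caco-2 doses could therefore mostly measure broth injury, which matched controls cannot undo. I cannot predict your skin cells' limits from other lines.

Prepare pH-matched, uninoculated MRS at 4% and halve it repeatedly to 0.0625%. Dilute the ferment alongside it. Expose both cell types for the full 48 hours in their intended media and at their intended densities, extending towards 40% only if they prove tolerant.

Work out 100 × (treated − blank)/(untreated − blank). Each cell type's ceiling is the highest broth dose retaining roughly 90%. Within that range, divide ferment viability by broth viability, and compare keratinocytes with fibroblasts only at doses acceptable to both.

Report both curves against untreated cells, calling a loss of at least 30% cytotoxic. Attribute it to metabolites only where the ferment falls below the broth.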